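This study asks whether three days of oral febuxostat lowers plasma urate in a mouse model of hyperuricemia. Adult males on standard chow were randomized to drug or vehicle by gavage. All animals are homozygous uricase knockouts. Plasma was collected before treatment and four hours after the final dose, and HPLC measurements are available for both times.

Model induction would need checking if it depended on oral oxonate, whose effects vary between laboratories and require a local pilot. Short courses can leave ICR mice near saline levels at four hours, reaching only about 120 µM with inosine, although a week of inhibitor alone can raise urate and injure kidneys in Kunming mice. These knockouts have no uricase, so incomplete inhibition cannot arise. We will regress log final urate on treatment and log baseline urate, then exponentiate the treatment coefficient to report the drug-to-vehicle ratio with its 95% confidence interval.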